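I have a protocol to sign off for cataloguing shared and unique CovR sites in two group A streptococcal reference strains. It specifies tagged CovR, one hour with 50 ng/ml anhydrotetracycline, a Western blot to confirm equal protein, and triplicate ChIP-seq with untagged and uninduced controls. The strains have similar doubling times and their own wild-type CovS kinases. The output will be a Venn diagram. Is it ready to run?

The whole comparison rests on that blot, which counts molecules regardless of their state. If only some are switched on, and each background sets that proportion itself, I can pass the check while comparing unlike things.

Wild-type kinases don't reassure me, since CovR phosphorylation can still differ about fivefold. Promoter sites could drop out of the less phosphorylated strain, and sites favoured by low phosphorylation out of the other. The overlap in our diagram would shrink, and both outer segments would swell. This hasn't held uniformly across labs, so I want it measured in our strains.

I'll send the protocol back, because equal protein alone doesn't make these lists comparable. Both strains need a 200 ng/ml arm run alongside the 50. I'm keeping the low arm because extra induction can raise background in a well-phosphorylated strain. All four conditions need Phos-tag gels, with extracts kept cold and unboiled and one aliquot heated as a control.

The overlap will include any site that passes identical thresholds in each strain at either dose, with each dose also reported separately. Since circle sizes can't stand in for activity, I'll ask for per-site enrichment plots, one for promoters and one for other peaks, labelled with the phosphorylated fractions. We'll examine those before calling any site unique.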